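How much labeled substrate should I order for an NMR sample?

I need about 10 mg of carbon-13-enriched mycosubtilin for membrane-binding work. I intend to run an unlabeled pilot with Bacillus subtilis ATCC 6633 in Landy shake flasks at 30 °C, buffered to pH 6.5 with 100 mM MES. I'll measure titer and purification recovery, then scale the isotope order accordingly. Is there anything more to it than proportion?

Proportion works, but switch the pilot to MOPS first. Your strain makes about six times as much mycosubtilin in those flasks with 100 mM MOPS as with 100 mM MES, so the present recipe would greatly inflate your isotope bill. Although MES suits pH 6.5 on paper, the reagent holds back production even where pH is kept constant.

Dissolve 20.9 g of MOPS free acid per liter of medium, leave MES out entirely, and bring the pH to 6.5. Sample beyond 48 hours and integrate mycosubtilin and surfactin separately. Surfactin increases rapidly after the second day, so total lipopeptide would overstate the material you can use.

The volume you need in liters is 10 mg divided by the product of mycosubtilin titer in mg/L and fractional recovery. Multiply that volume by the concentration of each labeled ingredient, and allow a margin for flask variation.

The advantage isn't established for other media, so keep the Landy composition when you introduce the label. Size your order from the MOPS pilot.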